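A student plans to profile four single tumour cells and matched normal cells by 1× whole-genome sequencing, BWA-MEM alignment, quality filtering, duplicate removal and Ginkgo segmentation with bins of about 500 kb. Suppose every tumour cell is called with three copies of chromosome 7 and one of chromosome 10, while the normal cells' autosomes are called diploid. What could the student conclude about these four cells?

The obvious reading is that all four tumour cells have gained a chromosome 7 and lost a chromosome 10. Could sampling noise at only 1× depth produce those calls? With 100 to 150 base reads, each 500 kb bin receives roughly 3,000 to 5,000 reads. Even if filtering removed half, counting noise would be only about 2 to 3%, against the 50% shift from gaining or losing a copy. Each chromosome also spans hundreds of bins, and the identically processed normal cells came out diploid. The reading therefore holds: these four cells share chromosome 7 gain and chromosome 10 loss, consistent with descent from a common ancestor carrying both changes.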